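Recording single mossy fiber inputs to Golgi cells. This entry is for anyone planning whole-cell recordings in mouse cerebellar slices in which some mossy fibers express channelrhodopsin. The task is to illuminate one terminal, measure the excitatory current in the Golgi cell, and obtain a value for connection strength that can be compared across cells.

1. Block inhibition, so that inhibitory currents do not contaminate the measurement. Set up a 9 µm spot of 473 nm light, pulsed for 100 µs at 1 Hz.

2. Step through increasing energies, taking 80–100 trials at each. Do this for every terminal, because the energy needed can differ by a factor of about twenty.

3. Measure successes on the plateau of the curve, where they are stable in size and begin 1–2 ms after the flash. This choice matters most. Near threshold, events at this synapse are later, more scattered in time and less than half as large, so conventional minimal stimulation understates strength. Occasional failures on the plateau are normal.

4. Verify the pattern at a few terminals, since other labs' experience is divided. Without 4-aminopyridine, interleave 80–100 trials each with no light, near-threshold light and plateau light. Use a single 10–15 ms scoring window, so that spontaneous events have an equal chance of being counted in each condition.

5. Compare the rates of small, late events. An excess over the no-light rate means that light evokes them, and you should remain on the plateau. An equal rate means that they should be treated as background, so narrow the window and recompute success amplitudes.

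6. Assess isolation by moving the spot in 2 µm steps, using 1 ms pulses in 15 µM 4-aminopyridine. Look for complete loss of the response beyond about 7 µm from the most responsive position. Leave this until amplitudes are recorded, because the drug increases excitability and may affect release. The scan tests for lateral neighbors only.

7. Repeat steps 4 and 5 whenever you change the opsin, pulse length or synapse, because the outcome may change too.

8. Allow minimal stimulation only where threshold and plateau successes have the same size. In all other cases, enter the plateau mean as the connection's strength.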